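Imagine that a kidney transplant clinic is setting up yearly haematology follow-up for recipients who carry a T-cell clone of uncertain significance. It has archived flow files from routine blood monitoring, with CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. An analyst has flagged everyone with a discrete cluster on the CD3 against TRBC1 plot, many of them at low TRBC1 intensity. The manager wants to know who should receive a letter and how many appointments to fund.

A cytometrist would notice at once that many flagged clusters are dim, and that the panel lacks TRBC2. With TRBC1 alone, spurious dim subsets are common, including in people without malignancy. The clinic could end up paying to monitor clones that do not exist.

So first move everyone flagged only for a dim cluster into an indeterminate category. Then reopen the files, remove γδ cells, and look for populations distinguished by the other markers. A single TRBC1 peak across such a population is suggestive, whereas uniformity within a gate drawn on TRBC1 tells you nothing.

At the next blood draw, put both isoform antibodies in one tube. Acquire 200 or more events per independent gate, make sure the background T-cells resolve into two groups, and use cytoplasmic staining where surface expression is faint. Restriction requires a TRBC2-to-TRBC1 ratio under 0.18 or over 5.7, checked against local controls.

Give the manager three totals: restricted, unrestricted and unresolved. Base the letters and appointments on the first, after clinical review. Budget retesting for the last, since some may still carry real clones.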